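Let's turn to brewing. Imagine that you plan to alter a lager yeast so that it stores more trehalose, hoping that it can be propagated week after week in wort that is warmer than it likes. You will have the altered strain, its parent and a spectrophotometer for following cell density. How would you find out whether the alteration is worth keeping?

Many of you would warm both up tonight and decide tomorrow. Here is why that is risky. In CEN.PK-derived Saccharomyces cerevisiae, growing in YPD at 40 °C, replacing ERG1 with the Kluyveromyces marxianus version improves growth, yet the daily density readings don't reveal it until the third passage. Tomorrow's reading misses it altogether.

Whether a lager strain in wort shows any such delay, or for how long, remains an open question. Still, serial passaging is where you should begin.

Find a temperature at which the parent grows poorly but does grow. Start five independent cultures of each strain there at OD600 0.1. Every 24 hours, measure them and dilute each back to 0.1 in fresh wort. Compare the two groups each day with a two-sided Welch's t-test. On day one, measure every 2 to 3 hours as well, because two cultures can reach the same density at different speeds.

Don't borrow day three as your deadline. Allow about seven passages, check that the daily densities have settled, and then decide whether the alteration stays.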